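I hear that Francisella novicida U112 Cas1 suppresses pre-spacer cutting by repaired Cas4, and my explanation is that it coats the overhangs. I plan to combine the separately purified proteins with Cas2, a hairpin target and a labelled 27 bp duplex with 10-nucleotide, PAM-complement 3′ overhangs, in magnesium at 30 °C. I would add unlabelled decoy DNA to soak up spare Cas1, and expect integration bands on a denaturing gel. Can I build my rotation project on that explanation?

You can rely on the inhibition, but your explanation is only one possibility. At 1 µM, Cas1 blocks detectable cleavage by 5 µM Cas4, which leaves a simultaneous mixture without integration bands. It may shield the DNA, or it may bind and inhibit Cas4 itself. Your decoy plan depends on the first being true, whereas changing the order of addition works either way.

Make up 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Expose about 10 nM duplex to 5 µM Cas4, with no other protein, for 30 minutes at 18 °C. Follow with 1 µM Cas1, 10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C, then stop with EDTA and proteinase K for your gel.

Use a pre-trimmed substrate to confirm integrase activity and dead Cas4 to exclude contaminating nucleases. Bands could reflect imprecise shortening, so sequence junctions before claiming PAM removal. Leave out the decoy and build the project on the Cas4-first reaction.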